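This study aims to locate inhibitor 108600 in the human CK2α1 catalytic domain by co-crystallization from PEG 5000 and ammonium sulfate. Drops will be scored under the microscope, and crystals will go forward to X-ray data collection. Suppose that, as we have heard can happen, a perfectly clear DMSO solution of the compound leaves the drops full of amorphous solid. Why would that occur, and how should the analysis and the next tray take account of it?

**Expected behavior.** Although 108600 dissolves in DMSO, that stock produces heavy precipitate and no CK2α1 crystals in PEG/ammonium sulfate. Delivered in a blend of Cremophor EL, ethanol and PEG 400, it yields thin plates that diffract to high resolution, with the ATP site occupied.

**Interpretation.** The reason is unsettled. The compound may fall out of solution as the drop dilutes the DMSO, or the DMSO may precipitate the protein. Cremophor micelles could help hold the compound in solution, but success with a blend cannot show which ingredient matters. We will therefore score the solid simply as precipitate and credit crystals to the whole formulation.

**Procedure.**

1. Make a solvent containing 25% Cremophor EL, 24.5% ethanol, 40% PEG 400 and 5 mM Tris-HCl pH 8.0.
2. Dissolve 108600 in it to 10 mM.
3. Prepare reservoirs of 21% PEG 5000, 200 mM ammonium sulfate and 100 mM Tris-HCl pH 7.5.
4. Combine 1 µl of reservoir with 1 µl of 10 mg/ml protein on a cover slide, then add 0.2 µl of stock for about 0.9 mM inhibitor.
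5. Seal for vapor diffusion at 20 °C.
6. Collect data from the plates and assess binding in an omit map.

**Secondary analysis.** To trace the solid, we will set one drop with the DMSO inhibitor stock and buffer in place of protein, and another with protein and plain DMSO, both at working volumes. We will compare them with a ligand-free drop immediately and a day later. Solid in the protein-free drop would implicate the compound, whereas extra solid with plain DMSO would implicate the solvent's effect on the protein.

**Decision.** The remedy works for this complex without an explanation, so all drops intended for diffraction will receive the Cremophor-based stock.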